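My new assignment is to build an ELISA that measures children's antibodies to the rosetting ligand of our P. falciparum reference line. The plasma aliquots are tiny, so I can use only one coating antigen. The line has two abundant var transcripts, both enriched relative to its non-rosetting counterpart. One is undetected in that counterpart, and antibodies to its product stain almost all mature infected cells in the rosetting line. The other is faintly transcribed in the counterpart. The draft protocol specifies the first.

I could spend irreplaceable plasma measuring antibodies to a passenger. An exclusive, widely staining variant may just share cells with the real ligand, and faint transcription in the counterpart does not disqualify its rival. Before coating plates, I will make both NTS-DBLα domains, test their erythrocyte binding side by side, and compare rosette disruption by IgG against each. The antigen will be the one for which binding, disruption and staining agree. Evidence for shared display is limited, so I will also check our line by two-color staining.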